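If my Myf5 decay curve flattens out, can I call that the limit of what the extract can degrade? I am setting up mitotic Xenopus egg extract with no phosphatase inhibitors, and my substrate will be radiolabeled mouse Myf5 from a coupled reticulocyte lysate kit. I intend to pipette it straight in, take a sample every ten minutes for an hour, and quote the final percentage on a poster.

That percentage would be too low. In mitotic Xenopus extract, Myf5 taken straight from reticulocyte lysate is degraded less completely than Myf5 that has been dephosphorylated first. It arrives carrying phosphates and is quicker to reach a hyperphosphorylated form that resists degradation.

Make three portions from one translation. Keep one untreated, and give another 30 minutes at 37°C with enough agarose-bound alkaline phosphatase to leave only the fastest band. Incubate the last identically with plain beads as a mock. Spin each through a desalting column in 20 mM Tris-HCl, pH 7.5, then add 2 µL to 18 µL of the same extract at 25°C.

Run your time course on an SDS gel, total every Myf5 band per lane, and divide by the time-zero total. Compare plateaus as well as slopes, and confirm with a repeat.

Three matching curves let you stay with untreated protein. If the mock moves, measure the phosphatase effect against it. If only the treated curve moves, put both treated and untreated percentages on the poster.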